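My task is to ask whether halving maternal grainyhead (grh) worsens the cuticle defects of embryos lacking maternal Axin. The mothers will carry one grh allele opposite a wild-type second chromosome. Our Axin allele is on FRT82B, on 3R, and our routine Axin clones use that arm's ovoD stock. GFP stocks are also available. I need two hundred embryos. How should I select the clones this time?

I'd be combining a mutation with an off-the-shelf chromosome, and any unlisted damage in such a tool can look like a genetic interaction. With grh that rings a bell. The common 2R ovoD chromosome is lethal over grh alleles, probably because it is itself disrupted in grh, which forces hand-sorting by GFP.

But that requires the 2R ovoD chromosome to sit opposite the grh allele, and it appears nowhere in my crosses. My mothers keep a wild-type grh copy, and the 3R stock already works with Axin.

I'll use FRT82B ovoD with hsFLP, give our usual larval heat shocks, and collect eggs from grh heterozygotes and control mothers without sorting.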